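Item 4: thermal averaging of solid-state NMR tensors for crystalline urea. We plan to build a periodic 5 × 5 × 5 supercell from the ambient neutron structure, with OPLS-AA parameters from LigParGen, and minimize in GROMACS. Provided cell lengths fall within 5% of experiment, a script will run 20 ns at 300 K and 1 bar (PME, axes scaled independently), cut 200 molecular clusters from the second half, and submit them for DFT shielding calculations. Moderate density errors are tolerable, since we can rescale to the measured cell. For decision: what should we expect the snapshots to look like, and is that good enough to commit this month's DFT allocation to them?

The molecules start in the tetragonal neutron structure, planar and joined head to tail, with each oxygen accepting four hydrogen bonds. That rather open packing depends on a delicate balance of electrostatics and amide geometry, which LigParGen's generic parameters were not fitted to preserve. Minimization only carries the molecules downhill to a nearby stationary arrangement, and symmetry can hold them there even if it is unstable when warmed. Moreover, ordinary GROMACS minimization leaves the box fixed, so unless you relax the cell separately, the 5% criterion passes automatically.

The first real opportunity to move comes at 300 K. With independently scaled axes, the two equal cell lengths can diverge, chains can rotate or slide, and the hydrogen bonds can reorganize into whatever packing the force field prefers. Outright melting is less likely, since a periodic crystal has no surface from which to melt, but a box of only 250 molecules can rearrange collectively well within ten nanoseconds. Sampling the second half would then capture the transformed solid, which could have a steady energy and a believable density.

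The script would cut clusters from it regardless, and DFT would return plausible shieldings. Rescaling corrects a modest uniform expansion, so density alone is no objection, but it cannot restore molecular orientations or hydrogen-bond partners. Those strongly influence the tensors, particularly at oxygen and hydrogen, and averaging 200 snapshots would only make the wrong answer more precise. You should therefore be prepared for distorted or differently packed urea. I cannot be certain that it will transform, but the risk is substantial and the present criterion cannot detect it.

Run the inexpensive MD, but hold the automatic DFT submission until you have compared the second half with the neutron structure for axis ratios, carbonyl alignment along c, perpendicular molecular planes in neighbouring chains, and hydrogen-bond partners. If these survive with only thermal libration, rescale and submit. If they do not, rerun at the fixed experimental cell with parameters suited to crystalline urea, and release the allocation only when that trajectory passes the same comparison.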